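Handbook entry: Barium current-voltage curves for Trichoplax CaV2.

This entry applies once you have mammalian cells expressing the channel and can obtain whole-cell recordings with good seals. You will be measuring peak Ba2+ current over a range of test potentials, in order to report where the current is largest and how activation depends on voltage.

1. Begin each sweep with a short segment at -100 mV, which provides the baseline.
2. **Insert 50 ms at -200 mV before every test step.** Otherwise, this channel's Ba2+ current dwindles from pulse to pulse, even with minute-long rests. An ascending series then underestimates its later points and probably shifts the curve negative.
3. Move straight to the test potential, spanning -50 to +80 mV over the series. Start with 200 ms so that the current has time to peak.
4. Rest at -100 mV for 30 s, because ordinary recovery from inactivation is also slow. Shorten this only if repeated responses remain equal.
5. Validate with repeated +10 mV steps, with and without the prepulse. It should level the Ba2+ amplitudes and leave Ca2+ responses alone. Decline in both ions, or despite the prepulse, suggests another cause.
6. Track leak, since such negative voltages strain seals.
7. Keep the prepulse identical across any ions or channels compared, so that their voltage histories match.

These settings work, although their mechanism is unknown and better ones may exist.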